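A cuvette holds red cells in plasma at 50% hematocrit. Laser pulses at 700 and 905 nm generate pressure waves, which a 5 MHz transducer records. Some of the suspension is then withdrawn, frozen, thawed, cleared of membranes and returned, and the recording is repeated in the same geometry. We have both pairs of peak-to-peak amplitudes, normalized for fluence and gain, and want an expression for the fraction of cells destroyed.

Ordinarily, amplitude is taken to measure all hemoglobin present, which wrongly predicts no change here. Empirically, near-infrared amplitude in concentrated blood scales roughly with the surviving fraction, 1 − L.

Each wavelength gives P = εHb·a + εHbO2·b, with known extinction coefficients ε. Solve both equations for T = a + b. Because they are linear, T inherits that scaling from its baseline T0:

T ≈ T0(1 − L), so **L ≈ 1 − T/T0**.

Evidence is thin and the mechanism unsettled, so calibrate against known mixtures of this blood and its lysate.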